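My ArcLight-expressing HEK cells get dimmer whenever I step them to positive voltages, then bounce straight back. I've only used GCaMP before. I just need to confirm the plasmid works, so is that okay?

Yes, that's exactly what ArcLight should do. Unlike GCaMP, it gets dimmer when the cell depolarises and brightens again on repolarisation. Dimming that follows your steps and recovers straight away shows that the sensor is expressed, reaches the membrane and responds to voltage, so your plasmid works.

If you'd like a record for your notebook, take one quick series from a few cells:

1. Hold at -70 mV and step to +30 mV for about 300 ms, imaging at 100 Hz or so and averaging five repeats.
2. Draw a region around the membrane, subtract a cell-free background, and calculate ΔF/F against the pre-step baseline.
3. Look for a drop of up to about 35%. Smaller responses are common when fluorescence trapped inside the cell dilutes the signal, so choose cells with a clear outline.

When comparing with papers, check the axis, because ArcLight traces are often flipped so that depolarisation points upwards.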